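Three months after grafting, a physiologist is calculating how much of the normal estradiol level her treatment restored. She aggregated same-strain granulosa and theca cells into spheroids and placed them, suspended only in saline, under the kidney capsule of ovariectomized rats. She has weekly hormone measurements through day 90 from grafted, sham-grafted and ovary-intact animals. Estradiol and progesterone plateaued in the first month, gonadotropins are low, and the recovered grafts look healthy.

The calculation follows from what each group contributes. Sham-grafted rats give the mean estradiol concentration without ovaries, C. Intact rats give the normal mean, I, so ovariectomy removes I − C. Grafted rats have mean T, so treatment returns T − C. Dividing what was returned by what was removed gives

Restored fraction = (T − C)/(I − C).

Summarizing a plateau this way can mislead when cells sit in calcium-gelled alginate. There, estradiol sometimes declines from day 40-60 behind steady progesterone, low gonadotropins and viable explants, possibly because the gel mineralizes. Experience differs among laboratories, and anyone using that material should check estradiol weekly through day 90.

These spheroids, however, went in with saline alone, and the kidney capsule is the animal's own tissue. There is no gel to calcify and no crosslinker to replace, so the ordinary analysis applies.

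She should plot the weekly values, average each rat's readings across the plateau, and use the group means in the formula. Resampling whole rats within each group gives a bootstrap confidence interval. A fraction near one means that average estradiol was restored to about normal.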